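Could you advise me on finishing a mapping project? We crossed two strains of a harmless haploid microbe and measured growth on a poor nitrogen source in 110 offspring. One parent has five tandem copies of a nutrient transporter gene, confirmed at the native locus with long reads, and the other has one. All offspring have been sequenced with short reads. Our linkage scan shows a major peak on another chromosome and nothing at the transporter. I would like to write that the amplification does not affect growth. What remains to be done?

The usual next move is to rescan with the major peak as a covariate, but that still tests only which parent supplied the region. Tandem arrays can shrink or expand within one cross while their flanking markers stay the same, hiding a real dosage effect.

Start by counting copies in all 110 offspring, ideally from the cultures you assayed. Divide mean deduplicated depth across the repeat unit by depth across single-copy flanks.

Plot the counts by flanking haplotype, then divide the difference between class means by the parental difference of four. Call this fraction f. The scan needs roughly 1/f² times as many offspring, so retaining half the difference quadruples the requirement.

Next, fit growth = a + b × copies + c × genotype + d × copies × genotype, where genotype is the major-peak allele. Report the dosage slope and confidence interval for each background. Repeat among carriers of the five-copy parent's haplotype to separate dosage from linked variants.

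Claim little effect only if these tests exclude a meaningful one. Until then, write that no haplotype effect was detected.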